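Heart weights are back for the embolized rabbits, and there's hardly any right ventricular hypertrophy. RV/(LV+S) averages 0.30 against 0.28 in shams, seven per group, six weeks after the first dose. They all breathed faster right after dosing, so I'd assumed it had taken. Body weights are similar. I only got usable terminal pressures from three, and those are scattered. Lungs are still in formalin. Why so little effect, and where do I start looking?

Most likely the pressure rise didn't last. Rabbits clear clots efficiently and have considerable pulmonary reserve, and fast breathing only shows an acute response. Both ratios are around normal, and three scattered pressures can't settle it.

Start with the lungs. Open the lobar arteries, then take two or three blocks per lobe for H&E and elastic staining, read blind alongside shams.

- Open vessels with little material suggest clearance if you used clot, or underdelivery if you used beads, which settle in syringes and tubing. Use permanent microspheres, agitate them and flush afterward.
- Scattered emboli among normal arteries suggest too little obstruction, so increase the number of doses. Check whether early deaths removed the most affected animals.
- Widespread obstruction with thickened media points to timing or weighing. Allow about four weeks after the last dose. If you kept the hearts, have one blinded person check the trimming, reweigh them and measure RV myocyte size.

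Plot each rabbit's ratio against its embolic burden, since the mean could hide a couple of responders.

Next time, pilot three or four animals with weekly dosing, following pulmonary acceleration time by echo. Confirm raised RV systolic pressure by closed-chest jugular catheterization at least two weeks after dosing ends before committing a cohort. If you only need hypertrophy, pulmonary artery banding is more dependable.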